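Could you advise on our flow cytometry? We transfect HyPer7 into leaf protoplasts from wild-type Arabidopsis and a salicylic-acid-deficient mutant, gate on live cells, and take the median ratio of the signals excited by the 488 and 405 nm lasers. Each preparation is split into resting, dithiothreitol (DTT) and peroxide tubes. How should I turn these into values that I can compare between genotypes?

Most people would set each genotype's DTT tube to zero. However, DTT can oxidise HyPer7 in salicylic-acid-depleted leaves, and a raised zero understates oxidation. Protoplasts may differ, so compare 10 mM DTT with mock at three minutes in both genotypes. If the ratio does not drop, take your minimum from cells co-expressing ascorbate peroxidase in the sensor's compartment, without DTT, after confirming that they read below enzyme-free controls. Should that fail, use an explicitly wild-type-referenced scale if the peroxide maxima match, or ratios relative to wild-type mock if they differ.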